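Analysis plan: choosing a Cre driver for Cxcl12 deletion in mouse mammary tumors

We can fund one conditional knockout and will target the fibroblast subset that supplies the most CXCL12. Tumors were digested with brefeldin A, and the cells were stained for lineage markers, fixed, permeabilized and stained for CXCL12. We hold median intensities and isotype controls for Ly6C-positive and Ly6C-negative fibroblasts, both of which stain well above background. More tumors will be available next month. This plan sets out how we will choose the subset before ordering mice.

We will choose the driver only after obtaining a surface-only CXCL12 stain and transcript data for each subset. CXCL12 binds receptors and heparan sulfate, and antibody added after permeabilization detects this outer coat along with internal protein. Brefeldin A leaves bound ligand in place, and the isotype cannot expose it because the staining is specific. Capture can supply over half of a subset's signal, so our present data could lead us to delete the gene in cells that barely express it.

1. We will include brefeldin A throughout digestion and incubation, for about four hours in total.
2. Each sample will be split. One aliquot will be stained for CXCL12 while intact and cold, then fixed and permeabilized. The other will be stained after permeabilization. Antibody, concentration and instrument settings will match, and each aliquot will have its own background control.
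3. Using background-subtracted medians for each subset in each tumor, we will calculate internal signal as total minus surface, and surface fraction as surface divided by total.
4. Because fixation alters staining, we will check these estimates by blocking surface epitopes with unlabeled antibody of the same clone before staining internally.
5. We will rank subsets on internal signal and measure Cxcl12 by qPCR in sorted cells, since internal protein may have been endocytosed.
6. We will examine tumor and endothelial cells before naming a main source.

A subset will qualify for targeting when internal protein and transcript agree. Mostly surface signal with little transcript will count as probable capture, which neither excludes some production nor identifies the supplier.

The subtraction is not a validated correction, and evidence for unequal capture is limited to CXCL12 in one tumor model. Our decision will therefore rest on measurements in our own mammary tumors.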